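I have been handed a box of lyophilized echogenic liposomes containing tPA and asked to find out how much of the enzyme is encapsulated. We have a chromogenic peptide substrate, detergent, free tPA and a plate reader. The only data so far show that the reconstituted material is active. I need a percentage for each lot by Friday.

I could compare intact with lysed samples, but the peptide can reach enclosed tPA here, so I would count that enzyme as external. I need PAI-1, which stays outside. I'll add increasing excesses until the rate plateaus, then calculate 100 × inhibited rate/untreated rate. I mustn't dismiss the leftover activity as bad inhibition. If detergent followed by PAI-1 nearly abolishes it, it is my enclosed pool. Since labs report mixed results, I'll also check lysis alone, correcting for detergent's effect on free tPA. A clear rise would mean my percentage may be low.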